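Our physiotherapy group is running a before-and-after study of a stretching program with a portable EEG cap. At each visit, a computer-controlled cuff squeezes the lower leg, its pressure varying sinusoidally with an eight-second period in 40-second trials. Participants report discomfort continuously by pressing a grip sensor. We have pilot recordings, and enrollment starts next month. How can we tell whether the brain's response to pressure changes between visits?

Make the fundamental, 0.125 Hz, your outcome, and add blocks without rating to both visits. Continuous reporting can generate harmonic peaks, here at 0.25 and 0.375 Hz, with little change at the fundamental. A conventional sum over harmonics could shift between visits simply because people have learned to grip differently. This advice rests on limited evidence with heat and sound, so the extra blocks also test whether it holds for pressure.

1. Deliver the same pressure waveform in both kinds of block. Verify that the cap allows a high-pass of roughly 0.02 Hz or less, because portable amplifiers may filter out your signal.

2. Examine the pilot traces for short responses as the cuff tightens. Repeated every cycle, these can produce spectral peaks without any slow oscillation.

3. Remove them before computing spectra. From the trial s0, make s1 with a 0.5-second moving mean. Make s2 by running s1 through a 2-second median filter and then a Gaussian of 1-second full width at half maximum. Carry forward s0 − s1 + s2. Tune the windows on the pilot data, keeping them well under eight seconds, and then fix them for all blocks and visits.

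4. Choose your channels in advance, such as Cz and its neighbors with an average reference if coverage permits. Fourier transform the five complete cycles of each trial, unpadded, and average log power into L. Score each condition and visit as L(0.125) − [L(0.100) + L(0.150)]/2.

5. Compute |mean(exp(iφ))| over the trial phases at 0.125 Hz. Before comparing visits, establish that this coherence exceeds a random-phase null and that scores are above zero across participants. Cleaning can leave slow sound without a dependable fundamental, and pressure might behave likewise. If so, report no reliable response and do not switch to harmonics.

6. Contrast grip and no-grip blocks at each frequency separately. Accept only harmonics that persist without rating, and measure them in those blocks. If you cannot run them, label the fundamental provisional and present harmonics apart as possibly caused by the task.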